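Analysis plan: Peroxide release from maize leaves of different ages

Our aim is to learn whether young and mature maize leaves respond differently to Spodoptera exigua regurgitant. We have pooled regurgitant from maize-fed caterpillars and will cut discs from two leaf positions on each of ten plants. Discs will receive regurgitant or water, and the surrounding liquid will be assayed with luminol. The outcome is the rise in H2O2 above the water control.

We will dialyze the regurgitant at a 3.5 kDa cut-off, apply the retained material at 1:100, and track peroxide from baseline through five hours. Crude secretions can mask a burst by suppressing luminol light. Heating is unlikely to cure this, and dilution also weakens elicitation.

Because the evidence comes only from Mythimna loreyi on rice, we will first compare recovery of 2 µM H2O2 in tissue-free crude and dialyzed samples against water, dialyzing further if needed, and confirm activity on discs. Our findings will cover only the large components.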